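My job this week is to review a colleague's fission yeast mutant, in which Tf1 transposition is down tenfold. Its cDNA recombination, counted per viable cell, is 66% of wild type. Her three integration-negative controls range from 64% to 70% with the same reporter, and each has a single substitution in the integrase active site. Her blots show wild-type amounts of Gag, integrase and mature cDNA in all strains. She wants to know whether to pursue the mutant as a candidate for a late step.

The usual approach is to compare the mutant with the integration-negative control, which misleads if that control lacks integrase protein. The protein supports recombination without catalysis, so a frameshift sets the bar about a third too low. Her controls, though, are active-site substitutions with normal integrase levels, so both sides of my comparison have that support. I can use them as they stand. The mutant falls within their range, and its proteins and cDNA are normal. I'll tell her to pursue it as a late-step candidate whose direct role remains unproven.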